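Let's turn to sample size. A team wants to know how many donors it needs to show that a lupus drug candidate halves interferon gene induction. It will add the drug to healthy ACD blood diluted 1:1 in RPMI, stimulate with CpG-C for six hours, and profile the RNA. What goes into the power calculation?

Ordinarily you would borrow CpG-C's effect size from isolated mononuclear cells, but here there may be no interferon response to halve. In this preparation, expect oligonucleotides to induce mainly IL-1/NF-κB genes, while the small molecules R837 and R848 induce interferon. Extra donors cannot repair that. Use R848 if it engages the drug's target pathway, or isolated cells if TLR9 is essential. Because the evidence is limited and inconsistent across labs, first titrate CpG-C in matched blood and isolated cells, with R848 and IFN-α controls. Then take your effect size and variance from a format that actually responds.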